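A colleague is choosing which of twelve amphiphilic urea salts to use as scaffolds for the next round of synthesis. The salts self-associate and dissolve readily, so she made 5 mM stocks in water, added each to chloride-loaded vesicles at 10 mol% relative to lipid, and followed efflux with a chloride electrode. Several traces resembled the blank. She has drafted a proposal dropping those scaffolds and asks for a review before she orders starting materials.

Dropping compounds with flat traces is usual, but it assumes that the stock solvent is irrelevant. Self-associating amphiphiles that transport from DMSO can appear inactive from plain water. Before ordering, she should retest the negatives from 5 mM stocks in neat DMSO, added directly to stirred vesicles, including higher doses and matched DMSO blanks. The evidence is limited and mixed: 95:5 water/ethanol can match DMSO in pH-gradient assays, and nobody knows why the outcomes differ. She should therefore compare solvents at equal dose on one vesicle batch and report each stock's solvent and concentration.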